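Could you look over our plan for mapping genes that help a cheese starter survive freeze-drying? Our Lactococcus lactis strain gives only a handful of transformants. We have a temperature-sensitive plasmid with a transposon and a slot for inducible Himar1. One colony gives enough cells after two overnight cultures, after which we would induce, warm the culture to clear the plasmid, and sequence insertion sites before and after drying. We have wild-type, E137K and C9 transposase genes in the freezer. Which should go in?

Try C9 first. The aim is to use the most active enzyme your starter can maintain until the library is made, and you need only brief growth on a temperature-sensitive vector. Choosing a weaker enzyme or adding a riboswitch now could cost insertions and effort.

Do not treat colonies as proof of stability, however. Expression before induction can damage the donor or essential genes, and hosts differ in tolerance for unknown reasons. Grow transformants beside empty vector, under selection at the permissive temperature, for at least your two overnights.

If they keep up, proceed. Sequence induced and uninduced aliquots, score distinct transposon-chromosome junctions, and combine independent inductions until the site count levels off at sufficient depth. Use that pool for drying.

If C9 gives no transformants or they dwindle, check that plasmids bearing just the transposase or just the transposon are tolerated. Then move to E137K with both promoter and riboswitch regulation, repeat the growth check, and induce a larger culture. Recheck stability whenever you lengthen the protocol, because two good overnights do not establish long-term tolerance.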